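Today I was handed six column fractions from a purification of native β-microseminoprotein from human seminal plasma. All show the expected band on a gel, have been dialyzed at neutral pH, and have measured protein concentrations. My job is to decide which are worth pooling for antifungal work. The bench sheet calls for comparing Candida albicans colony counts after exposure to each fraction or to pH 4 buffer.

I should assay every fraction with equimolar EDTA as well as without it. This protein binds calcium, which blocks its killing, and purified material can appear inactive even at pH 4. I cannot count on neutral dialysis to have cleared it. Following the sheet alone, I might reject the whole preparation.

I will convert the concentrations to molarity and premix one portion of each fraction with matching EDTA. Each EDTA concentration needs a protein-free control, since the chelator can hinder yeast too. Replicate tubes will get about 10,000 cells in low-salt acidic buffer for four hours at 37°C, with known active material plus EDTA as my reference.

For pooling, I will use 100 × (1 − premix colonies / EDTA control colonies). Negative fractions get another try at a twofold molar excess, with a corresponding control.

To confirm the explanation, I will supplement rescued samples with either calcium chloride or magnesium chloride at 0.5 mM. Only calcium should stop the killing. If the pool needs EDTA, that goes on its label.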